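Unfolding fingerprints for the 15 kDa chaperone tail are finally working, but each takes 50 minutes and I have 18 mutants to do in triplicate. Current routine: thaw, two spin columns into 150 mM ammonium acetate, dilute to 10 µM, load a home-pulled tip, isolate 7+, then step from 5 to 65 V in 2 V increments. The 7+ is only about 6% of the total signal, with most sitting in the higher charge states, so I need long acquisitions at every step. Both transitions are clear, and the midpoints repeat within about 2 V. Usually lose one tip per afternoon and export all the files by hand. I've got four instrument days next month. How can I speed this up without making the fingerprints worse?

I'd cut the voltage steps and acquisition time first, then try to get more signal into the 7+. Your 54 runs currently need 45 hours, and about 20 minutes each would bring that to 18, leaving room for tip changes and controls.

You can test this on existing data. Keep 2 V spacing through the transitions, use 6 V on the plateaus, and refit using only half or two thirds of the scans. If the midpoints stay within your 2 V repeatability, adopt it. Eighteen steps at 60 seconds is 18 minutes. Leave a margin around each transition, and run the full grid once for any mutant that shifts beyond it.

The biggest potential gain is that 6%. If the tail has oppositely charged regions, 150 mM ammonium acetate may be screening their attraction, opening the chain and moving signal into higher charge states. Before your booking, try wild type in 20, 50 and 150 mM, since a tail dominated by one charge may respond the other way. Lower ionic strength could raise the 7+ considerably, and tripling it would give the same counts in a third of the time. If that fails, try about 10 mM triethylammonium acetate to reduce the charge. Either can change the starting conformers, so switch only if the 7+ fingerprint matches your current one, and use one condition throughout. Also widen the isolation window if it is clipping the peak, provided you aren't admitting adducts or neighbours.

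Skipping isolation gives you other charge states for free, but won't speed up the 7+, and charge stripping can contaminate it, so I'd keep isolating.

Queue the voltage steps as one automated method, batch the extraction with your vendor's tools or TWIMExtract for Waters data, and fit in CIUSuite. Pull spare tips beforehand and exchange the next sample during each run. Put each mutant's replicates on different days with fresh tips, and run wild type daily.

If time still runs short, screen all 18 once and complete triplicates for the shifted and borderline mutants first.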